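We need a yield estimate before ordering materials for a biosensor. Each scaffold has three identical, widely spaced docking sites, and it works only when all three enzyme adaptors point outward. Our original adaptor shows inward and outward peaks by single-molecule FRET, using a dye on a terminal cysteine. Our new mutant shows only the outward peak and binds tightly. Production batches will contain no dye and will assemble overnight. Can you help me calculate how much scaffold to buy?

Hold the order until you know the inward fraction, f, of the production adaptor. With fully occupied, independent sites, the working yield is (1−f)³, so you need your target amount divided by (1−f)³. If half the adaptors pointed inward, you would need eight times as much scaffold as your histogram suggests.

That histogram cannot supply f. A dye, including a terminal one, may selectively weaken inward binding and make a feeble mutation look absolute. Your original adaptor could still show two peaks, and outward binding would keep the affinity high. At present, f could lie anywhere between almost zero and roughly the unlabeled original's value.

Your essential experiment is to measure the mutant with and without dye by a separate technique. I would organize it this way.

1. Model the dye in both poses, and pick positions clear of either interface and the mutated residues.
2. See whether pulling distinguishes the poses. Tether each partner at a defined site, and accept only curves showing a known marker domain unfolding on each side.
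3. Assign poses from the full curve, because a strong complex may let go at low force once a stabilizing domain unfolds. Confirm that speed leaves the proportions unchanged and that opposing mutations push them opposite ways.
4. Check the original adaptor's pulling fractions against FRET. An inward deficit in FRET is an early warning.
5. Pull on your existing labeled mutant and its unlabeled counterpart, ideally with both versions of the original. Don't transfer a correction from the original, since the two effects may interact.
6. Compute f/(1−f) for every sample. The labeled-to-unlabeled ratio of these odds isolates the dye, while the mutant-to-original ratio without dye isolates the mutation.
7. Enter the unlabeled mutant's f in the yield formula. Repeat FRET with the dye elsewhere as a cross-check.

Finally, try several contact times. Short contacts can report which pose forms fastest, and your overnight assemblies may settle at a different ratio. If f drifts, test a small overnight batch before buying in bulk.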